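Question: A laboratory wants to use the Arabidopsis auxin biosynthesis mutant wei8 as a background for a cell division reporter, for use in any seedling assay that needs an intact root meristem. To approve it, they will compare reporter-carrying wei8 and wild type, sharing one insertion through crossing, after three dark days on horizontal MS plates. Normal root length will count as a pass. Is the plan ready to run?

Model answer: Differences in reporter insertion site are the obvious concern, but both lines share the same insertion.

The real weakness is that approval for many uses rests on one sheltered test. Something fragile can appear sound for as long as nothing tries it. Zebrafish larvae given a wasting steroid may show normal muscle at rest but detached fibres after warming provokes swimming, probably because movement strains the weakened tissue.

The brief spell on flat plates is equivalent to examining only resting larvae. The mutant has roughly normal root length there, so it would pass, and later users might blame damaged meristems on their own treatments.

In fact, wei8 alone shows strongly impaired gravitropism and meristem degeneration on vertical plates after three dark days and four in continuous light. Related genes cannot be relied on to protect it. The mechanism is unknown, and the evidence comes mostly from one laboratory's images, so the frequency must be measured locally.

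The laboratory should add that regime at about 22°C, with both lines on each plate. It should divide each root's downward progress by its length, count degenerated meristems after propidium iodide staining, and approve the background only for conditions in which its tips stay intact.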